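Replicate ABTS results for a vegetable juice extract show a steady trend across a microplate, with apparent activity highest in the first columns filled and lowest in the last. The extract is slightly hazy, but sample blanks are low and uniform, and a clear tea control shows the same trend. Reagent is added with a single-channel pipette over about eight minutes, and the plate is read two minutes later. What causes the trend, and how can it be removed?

The trend almost certainly comes from unequal reaction times. The first wells react for about ten minutes and the last for only two. Many antioxidants keep reducing ABTS well beyond that, so earlier wells bleach further and appear more active. The uniform blanks and matching trend in clear tea rule out haze.

To remove it:

- Plate the samples first, then add reagent with a multichannel or repeating pipette within about a minute, typically 190 µL to 10 µL of sample.
- Shake briefly, cover and incubate in the dark for a fixed time before reading at 734 nm. Thirty minutes is a good start, because small timing differences matter less once the reaction slows.
- If you only have the single-channel pipette, start a column every 40 seconds and read each at the same interval, or run a few columns at a time.
- Spread replicates across the plate, with reagent controls and Trolox standards at both ends. Trolox reacts almost immediately, so keep the tea as your timing check.

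To confirm, fill one plate in reverse order and read it every five minutes. The trend should reverse, then fade. If it stays on the same side, let the plate and reagent reach room temperature and check the reader by rereading the plate rotated.

Longer incubation will raise the Trolox equivalents, so rerun any earlier samples you need to compare.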